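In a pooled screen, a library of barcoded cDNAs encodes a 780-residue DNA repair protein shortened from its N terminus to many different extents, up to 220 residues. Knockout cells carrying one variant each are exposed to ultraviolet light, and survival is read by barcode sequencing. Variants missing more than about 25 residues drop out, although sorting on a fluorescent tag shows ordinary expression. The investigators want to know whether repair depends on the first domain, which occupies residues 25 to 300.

**Question 1. Does the agreement among so many variants establish that the domain is needed?**

It does not. The library stops at 220, so every depleted variant retains a fragment of the domain. Such fragments can misfold or inhibit the attached protein, and adding more variants of the same kind repeats the same risk. Tag fluorescence shows that the protein accumulates, but does not show that the repair protein is folded.

**Question 2. What should be added to the screen?**

It needs variants lacking the whole domain, with endpoints near 300, 305 and 315, because function can return when the last of the fragment is removed. Scale survival so that null controls are 0% and full-length controls are 100%, then look for an upturn at the longest deletions. Retest these individually in separate clones, since pooled competition can hide weak activity.

**Question 3. How should the new variants be interpreted?**

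Survival reproducibly above the null means that some repair proceeds without the domain in these cells, and its level should be stated. Uniform failure favors a requirement, particularly if the shortened proteins are normally expressed and still bind their partners.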